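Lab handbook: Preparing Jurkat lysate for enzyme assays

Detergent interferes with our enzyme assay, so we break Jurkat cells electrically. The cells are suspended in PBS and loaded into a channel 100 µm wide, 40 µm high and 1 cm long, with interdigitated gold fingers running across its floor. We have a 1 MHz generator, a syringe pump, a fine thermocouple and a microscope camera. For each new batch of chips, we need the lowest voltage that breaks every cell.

Find this voltage with the pump running. In PBS at 1 MHz, negative dielectrophoresis pushes resting cells away from the strong field at the finger edges and onto the finger centres. There they can survive voltages that destroy cells carried across successive edges. A stopped-flow test therefore reads too high or finds no threshold, and extending it risks lysis by heat.

1. Calculate mean speed, u = Q/(width × height), from the flow rate Q, because the threshold depends on speed. Start at 1–2 mm/s. Here, 14.4 µL/hr gives 1 mm/s and a transit time, length/u, of 10 seconds.
2. Pump unpowered for at least 10 seconds, until flow is steady and intact cells exit. This establishes that cells can get through.
3. Keep pumping, apply your highest voltage, and film both ends. The inlet shows whether cells are still being supplied.
4. Wait several transit times, since cells near walls lag.
5. Score complete lysis when moving cells enter but none leave. Ignore cells already stuck to walls, and check for accumulation over the fingers, because trapping also empties the outlet.
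6. Switch off and confirm that cells reappear, which rules out a blockage. Let the chip cool.
7. Descend in roughly 1 V steps until survivors emerge. The last successful setting is the threshold.
8. Repeat at other speeds, since faster flow needs more voltage. Record speed and geometry with each threshold.
9. Count cells in the effluent, because video can miss rare survivors.

Monitor outlet temperature throughout and keep runs short, as the chip can overheat within a minute. Reject runs approaching 50 °C, and use a lower limit if your enzyme requires it.

The evidence for this procedure is limited and comes from red cells, so measure your own voltages. Recheck effluent counts in taller channels, where cells may pass above the strong field.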